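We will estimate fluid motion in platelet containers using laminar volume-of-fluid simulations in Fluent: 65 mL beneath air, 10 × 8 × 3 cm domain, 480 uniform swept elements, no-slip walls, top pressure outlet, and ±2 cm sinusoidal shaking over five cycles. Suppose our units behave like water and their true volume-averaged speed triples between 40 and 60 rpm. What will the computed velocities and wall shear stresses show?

Let's start with what this method suits. Laminar volume-of-fluid calculations work for Newtonian liquids in rigid vessels, provided the mesh resolves the surface and velocity gradients. Water-like platelets qualify, although a flexible bag only approximates our box.

A coarse mesh also quietly assumes a liquid viscous enough to spread wall drag across several cells. Does ours? We have 65 mL over 80 cm², so it is about 8 mm deep. Our 480 elements average 0.5 cm³, giving only one or two through that depth. Water's oscillating boundary layer, √(2ν/ω), is roughly 0.6–0.7 mm thick, while the first cell centre sits perhaps 2–4 mm from the floor. We therefore miss the gradient that sets shear.

Bulk motion is more forgiving because gravity and inertia drive it. Lengthwise sloshing resonates at roughly 85 rpm, so even this mesh should capture a steep rise towards 60 rpm, though five cycles will retain start-up transients.

We should expect computed speeds to rise substantially, without reliably reproducing the factor of three. Wall shear will also rise, but will be underestimated, roughly five- to tenfold, and will largely mirror bulk speed. Before quoting stresses, we need wall cells around 0.1 mm, a finer free surface, and enough cycles and refinement for the results to settle.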